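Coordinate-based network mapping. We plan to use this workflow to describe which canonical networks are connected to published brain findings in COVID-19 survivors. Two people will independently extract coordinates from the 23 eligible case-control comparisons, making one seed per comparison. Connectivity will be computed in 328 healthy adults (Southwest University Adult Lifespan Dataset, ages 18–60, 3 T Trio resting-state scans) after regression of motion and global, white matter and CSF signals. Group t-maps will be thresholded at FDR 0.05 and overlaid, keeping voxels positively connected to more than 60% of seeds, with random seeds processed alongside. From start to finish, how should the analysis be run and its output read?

Let's start with what we are borrowing: the connectivity of 328 healthy people stands in for that of the published populations. Could their ages, origin or scanner determine our answer? These affect connection strengths and map edges, but to change our conclusion they would have to move many seeds into different canonical networks. That broad organization is stable across adult samples, so we expect mainly marginal changes. A second connectome is an optional check.

Next, could unrelated coordinates converge too? With 328 people, weak correlations pass FDR, and seeds containing many foci give broad maps. Some overlap is therefore expected, but our random seeds measure it, provided that we match focus counts and volumes and sample within grey matter.

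So we can run the workflow as planned. We reconcile the two extractions, check for shared cohorts, convert coordinates to MNI space and merge small spheres, say 4 mm in radius, into one seed per comparison. After nuisance regression, we correlate each seed with every voxel in each adult, apply Fisher's transformation and compute group t-maps. We threshold at FDR 0.05, binarize the positive connections and keep voxels present in at least 14 of the 23 maps. Then we calculate overlap with a prespecified network atlas and repeat everything for the random sets. We read the output as the networks normally connected to the reported sites, calling a network preferentially involved where it exceeds the random results. It describes where the published findings converge, without establishing altered connectivity in survivors.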